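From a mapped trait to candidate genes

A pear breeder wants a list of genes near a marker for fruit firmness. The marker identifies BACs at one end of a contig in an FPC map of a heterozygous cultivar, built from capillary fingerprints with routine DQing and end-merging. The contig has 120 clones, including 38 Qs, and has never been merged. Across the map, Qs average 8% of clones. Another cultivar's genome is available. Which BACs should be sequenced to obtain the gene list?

Nearly a third of this contig's clones are still questionable (Q) after DQing. A share above about 20%, or twice the map average, suggests a possible chimera, whose tiling path could supply candidate genes from the wrong chromosome.

The absence of merges offers little comfort. Strong band sharing can join unrelated regions in the initial build, and the DQer's stricter cutoffs may leave them together. Even 1e-60 often fails to part them.

Before choosing BACs, rank the relevant contigs by Q clones over total clones and verify the highest first. Align repeat-masked end sequences from along each contig to the available genome, accepting unique, consistently oriented pairs within about twice the mean insert length. At least two clones on each of two chromosomes confirm a false join. Look also for distant groups on one chromosome. Split only on this anchor evidence, manually if necessary, then tile the piece that maps to the firmness locus.

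The 20% guide is tentative, and its success varies among maps. Anchor some random low-Q contigs too, and compare how often each group proves chimeric.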